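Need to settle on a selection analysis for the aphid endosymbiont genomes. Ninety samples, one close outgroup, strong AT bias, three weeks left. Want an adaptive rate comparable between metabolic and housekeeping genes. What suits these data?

I'd run a McDonald-Kreitman analysis pooled within each gene class and compare omega_a, the adaptive rate relative to synonymous divergence. Alpha alone compares poorly because it also depends on each class's constraint.

1. In week one, align intact single-copy orthologues by codon (table 11), fix the class assignments, and remove mixed infections. Keep one sample per aphid clone, and set plasmid genes aside.
2. Estimate dN and dS per class in codeml with F3x4 codon frequencies to allow for AT bias. If dS approaches 1, saturation makes the rate unreliable.
3. In week two, use the outgroup to identify derived alleles and count all unfixed ones at or above 15%, repeating at 5% and with no cutoff. Without recombination, sweeps can drag harmful variants to high frequency, so discarding those can inflate the rate. Calculate alpha = 1 − (Ds × Pn)/(Dn × Ps) using corrected divergence, then multiply by dN/dS for omega_a.
4. Bootstrap genes 1,000 times for the difference between classes. Repeat with genes matched for GC content and, if counts allow, using only A/T and G/C swaps, which are least affected by compositional bias. Check that the contrast holds at 15–75% too, since competing beneficial mutations, bottlenecks and misassigned ancestral states can distort the high-frequency counts.

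That leaves a week for writing. The main caveat is that these symbionts are clonal and bottlenecked, so mildly harmful fixations can look adaptive and the intervals will be too narrow. Trust the contrast more than the absolute rates.

Grapes is a useful cross-check if each class has several hundred synonymous polymorphisms, though it assumes unlinked sites. If polymorphism is very sparse, compare dN/dS and describe it as a difference in protein evolutionary rate, without claiming adaptation.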